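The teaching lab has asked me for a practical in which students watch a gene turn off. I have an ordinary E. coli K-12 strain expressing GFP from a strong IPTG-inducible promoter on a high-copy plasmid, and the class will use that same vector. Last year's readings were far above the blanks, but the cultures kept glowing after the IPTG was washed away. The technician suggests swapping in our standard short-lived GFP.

A tagged reporter's brightness depends on how much protein escapes degradation long enough to mature. With one chromosomal copy, the supply can be so small that the intermediate ssrA tag AAV leaves nothing visible, however well it worked on a plasmid. For an integrated reporter I'd start with the slower ASV, particularly with tag-sensitive mNeonGreen, where it already gives a half-life of about an hour.

Does that concern apply to my class? We're using a high-copy plasmid with a strong promoter and GFP, so there is plenty of protein. I'll take the technician's suggestion and use GFP-AAV.

Tags don't behave identically in everyone's hands, so I'll rehearse once at the growth stage the students will use. I'll include untagged and nonfluorescent cultures, confirm drug sensitivity, add chloramphenicol and spectinomycin, and take readings ten minutes apart for three hours. After removing background and dividing by optical density, I'll see when the tagged-to-untagged ratio halves. Then I'll try the IPTG washout and set the timetable from that.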